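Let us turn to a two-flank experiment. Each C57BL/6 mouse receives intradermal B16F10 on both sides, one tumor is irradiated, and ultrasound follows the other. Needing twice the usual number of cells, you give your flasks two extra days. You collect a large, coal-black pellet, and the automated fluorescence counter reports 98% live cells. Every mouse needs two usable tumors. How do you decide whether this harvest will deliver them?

Most of you would trust the counter, since melanoma is supposed to be black. But good B16F10 pellets are gray to white. Crowded cells darken, become dendritic and form tumors less reliably, and fluorescent viability dyes miss this just as trypan blue does. So discard this harvest and thaw again. Keep every passage below 80% confluence, get your extra cells from extra flasks, and look at each pellet. The color evidence is limited, so with another medium or subline, check shade against a sparse culture and your own tumor measurements first.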